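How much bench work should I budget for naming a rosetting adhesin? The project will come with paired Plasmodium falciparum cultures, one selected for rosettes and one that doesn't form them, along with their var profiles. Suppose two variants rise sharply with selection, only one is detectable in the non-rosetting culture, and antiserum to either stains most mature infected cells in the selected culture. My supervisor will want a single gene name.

I have to budget for functional work on both. Being undetected in non-rosetting parasites gives a variant little advantage, because limited clone sequencing misses rare transcripts. Widespread staining won't break the tie either. A variant can have both features while its weakly shared rival mediates rosetting, although that is known from a single cultured line.

The same cells might display both proteins, which would explain their rising together, but that is only a possibility. Cross-reactivity is less likely, and seeing the same staining with antibodies to the adjacent CIDR domains would make it less likely still.

The deciding work is elsewhere. Each NTS-DBLα goes onto uninfected erythrocytes at 100 µg/ml for an hour on ice, followed by its specific IgG and flow cytometry, with positive and negative control domains. Then both IgGs go into a side-by-side rosette disruption test with irrelevant and non-immune IgG. If neither blocks, binding carries the decision, and if both domains bind, I keep both. I'll give my supervisor one name when function singles one out, most confidently if the two assays agree.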